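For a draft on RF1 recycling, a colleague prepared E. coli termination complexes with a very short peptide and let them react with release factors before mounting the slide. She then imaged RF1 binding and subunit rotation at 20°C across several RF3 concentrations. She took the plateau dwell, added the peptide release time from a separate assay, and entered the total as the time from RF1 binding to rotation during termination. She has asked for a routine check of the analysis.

The titration is useful, but it describes rebinding. These ribosomes finished their first termination before imaging began, and with it a slow activation step that happens only on that first pass. Adding half a second or so for release does not restore the missing time. The true wait is probably near 30 s, and such a total can be an order of magnitude too small.

She should repeat the titration, including zero RF3, by delivering factors to peptidyl-tRNA complexes while the camera runs. This calls for a steady 20°C, six-minute recordings at 10 frames per second, and dye lifetimes around 300 s. She should then fit the first-binding means to

τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3]),

where ka describes activation, K is RF3's dissociation constant, and k0 and k3 describe rotation without and with bound RF3. Her existing data follow the same expression without 1/ka.

Because the new plateau equals 1/ka + 1/k3, she should determine k3 independently, timing rotation from the productive arrival of labeled RF3 and ignoring earlier visits. The draft should leave the physical cause of activation open, as it is unknown.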